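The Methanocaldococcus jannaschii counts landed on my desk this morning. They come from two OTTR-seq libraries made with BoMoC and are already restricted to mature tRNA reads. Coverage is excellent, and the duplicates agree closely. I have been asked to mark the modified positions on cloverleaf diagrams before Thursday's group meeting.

Marking everything over 5% would litter these GC-rich stems with false calls. Unmodified G and C often run that high, reproducibly, so neither duplicates nor significance will protect me.

I'll test against each base's 75th percentile rate and require adjusted p < 0.05. Solid dots will additionally need over 10% for G/C or over 5% for A/U. Weaker significant sites get hollow dots for moderate confidence, since some will be real. These cutoffs lack a measured error rate, so I'll check them against each base's plotted background before drawing.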